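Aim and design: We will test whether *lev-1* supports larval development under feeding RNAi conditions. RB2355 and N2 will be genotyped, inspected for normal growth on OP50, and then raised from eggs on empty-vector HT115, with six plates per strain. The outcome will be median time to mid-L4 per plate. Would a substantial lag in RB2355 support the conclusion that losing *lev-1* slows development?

Assessment: It would not. RB2355 is severely delayed on HT115, without RNAi, because of a background mutation in the copper importer *chca-1* that barely shows on OP50. A CRISPR *lev-1* deletion grows normally on HT115.

Revised analysis: We will time N2, RB2355, an independent null and genotyped outcrossed lines on both foods, keeping HT115 pure because 1% OP50 lessens the delay. Lag persisting without the deletion will indicate a second mutation. Conclusions about *lev-1* will rest on the independent null and outcrossed deletion lines validated on HT115.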